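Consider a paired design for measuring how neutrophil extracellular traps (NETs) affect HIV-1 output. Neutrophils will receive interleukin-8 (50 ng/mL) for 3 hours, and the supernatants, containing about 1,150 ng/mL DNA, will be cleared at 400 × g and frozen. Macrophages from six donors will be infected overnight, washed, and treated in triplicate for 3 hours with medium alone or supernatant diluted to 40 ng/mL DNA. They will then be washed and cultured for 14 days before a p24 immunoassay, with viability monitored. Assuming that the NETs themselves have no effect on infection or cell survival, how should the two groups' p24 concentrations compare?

The two groups should have about the same p24 concentrations, with treated-to-control ratios scattered around one across the six donors.

The supernatant does contain more than NETs, since spinning at 400 × g leaves the added interleukin-8 in solution, and this chemokine can influence HIV-1 replication. However, going from 1,150 to 40 ng/mL DNA is a roughly 29-fold dilution. Even if none of the added interleukin-8 has been consumed, only about 1.7 ng/mL, or 0.2 nM, reaches the macrophages. It is present for 3 hours, after infection is established, and is then washed away. Cultured macrophages themselves commonly release interleukin-8 at nanograms per millilitre or more, so both groups will be exposed to comparable or larger amounts throughout the following 14 days. Such a small, brief addition is very unlikely to shift the final virus output measurably.

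Each donor's wells also share the same infection, washes and culture time. Absolute p24 may differ severalfold between donors, but pairing removes that variation, and no consistent treatment difference should remain.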